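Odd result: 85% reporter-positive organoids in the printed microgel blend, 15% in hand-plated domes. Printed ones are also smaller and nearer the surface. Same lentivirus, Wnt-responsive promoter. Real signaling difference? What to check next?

I wouldn't call it a signaling difference yet. My best bet is unequal transduction, assuming you added virus after embedding. Lentivirus penetrates solid Matrigel poorly, but blending in dilute alginate microgels can largely remove that barrier, even though Matrigel still fills the gaps. If that is your blend, the material alone could explain the result, and small, shallow organoids are also easier to reach. A dark organoid could therefore be either Wnt-low or simply uninfected.

A real difference comes second. Wnt3a and R-spondin may also reach the printed organoids more easily, and smaller organoids often contain a larger share of progenitors. Matrix mechanics could contribute too. The third possibility is detection, since deep organoids look dimmer, so compare similar sizes at similar depths, or dissociate and use flow cytometry.

The quickest check is to treat spare wells of both formats with about 3 to 5 µM CHIR99021 for 24 to 48 hours. It diffuses readily and activates the pathway downstream of the receptors. If the domes rise toward 85%, the reporter is present and the gap probably reflects signaling or ligand access. If they stay near 15%, suspect delivery. Confirm that with vector copy number by qPCR on well-washed cells, or a constitutive marker if your vector has one. I would also measure AXIN2 mRNA in untreated wells, which reports Wnt activity independently of the virus.

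For the decisive experiment, transduce one batch in suspension, select or sort on a constitutive marker, and split that population between the formats. Include the microgel blend plated by hand to separate material from printing, with CHIR as the positive control and a tankyrase inhibitor such as XAV939 as the negative. Score reporter intensity per cell, normalized to the constitutive marker, across three independent preparations. Percent positive is a blunt measure when a few bright cells can make a whole organoid count.

If the gap persists and AXIN2 agrees, I would believe it. If your cells were already transduced before splitting, delivery is ruled out, and you can go straight to the depth matching and AXIN2.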